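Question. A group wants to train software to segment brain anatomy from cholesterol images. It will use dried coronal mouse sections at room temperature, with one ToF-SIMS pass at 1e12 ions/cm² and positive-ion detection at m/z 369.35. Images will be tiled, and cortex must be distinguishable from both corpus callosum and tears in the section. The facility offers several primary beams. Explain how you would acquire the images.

Model answer. The task requires a weak region to stand above an empty one within a set exposure. In any such measurement, the count is the amount liberated, multiplied by the fraction made detectable and the fraction left unbroken. Choosing on the last factor alone can reduce the product.

The tempting choice here is 70 keV Ar/CO2, because it fragments cholesterol little. However, it can leave grey matter nearly blank, so the software could confuse tissue with tears. The rougher 40 keV C60 yields more m/z 369 in both cortex and corpus callosum. This ranking is known from measurement, and heavier sputtering is only its probable explanation. C60 can also nearly miss grey matter on some setups, for reasons not established.

I would begin with water clusters, which reveal both tissue types. Dividing 70 keV by the product of 0.20 eV/u and 18 u gives a starting size near 20,000 molecules. Water wins on pure films and in negative mode, but neither fact proves that it beats C60 for this ion in brain. I would therefore compare them on spare tissue at the same dose, averaging counts / (dose × area) over about five areas per region, and require cholesterol signal throughout the intact tissue.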